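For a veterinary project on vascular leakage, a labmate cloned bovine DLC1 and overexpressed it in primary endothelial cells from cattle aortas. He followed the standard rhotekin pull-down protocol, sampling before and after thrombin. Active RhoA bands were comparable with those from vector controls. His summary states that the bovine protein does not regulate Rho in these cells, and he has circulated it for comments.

That conclusion could be a false negative. Endothelial DLC1 can stop basal Rho activation without changing bulk RhoA-GTP. Whether the bovine protein does so needs a direct test.

He should express dT-2xrGBD, which is recruited to active Rho, and follow the cells' undersides by total internal reflection fluorescence microscopy. The readout is background-corrected footprint brightness about two minutes after thrombin, divided by the same cell's resting mean. If recruitment occurs with GFP and a catalytically dead mutant but disappears with bovine DLC1, the protein regulates a pool that his blots could not resolve.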